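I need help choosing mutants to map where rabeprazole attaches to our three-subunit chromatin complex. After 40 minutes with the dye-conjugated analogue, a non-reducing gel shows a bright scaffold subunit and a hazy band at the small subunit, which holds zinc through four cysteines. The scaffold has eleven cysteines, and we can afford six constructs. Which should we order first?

Normally you would mutate the brightest subunit, but this probe forms an exchangeable disulfide, and your scaffold may have acquired it from the zinc site. Quenching afterwards cannot reverse that transfer.

Before ordering, treat reductant-free complex with 20 mM N-ethylmaleimide for 10 minutes. Leave it in, add probe to 1 µM for 2.5 minutes, and immediately run a non-reducing gel. Free thiols get capped, whereas zinc ligands mostly escape and still react with probe. If fluorescence now concentrates in the small subunit, mutate its four ligands individually, since one may be dispensable.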